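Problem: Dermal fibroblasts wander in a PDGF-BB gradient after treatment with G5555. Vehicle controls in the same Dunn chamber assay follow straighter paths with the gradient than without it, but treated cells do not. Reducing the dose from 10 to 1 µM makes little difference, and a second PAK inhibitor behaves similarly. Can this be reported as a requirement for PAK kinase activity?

Test PI3K co-inhibition before reporting that. Inactive PAK appears to form a scaffold that overstimulates PI3K in fibroblasts, so changing compound or dose can reproduce the same misleading defect. Reports conflict, and phospho-AKT drops in some cancer lines, so begin by checking phospho-AKT, cortactin rings and spreading yourself. Then run vehicle, G5555, 10 µM LY294002 and both, with and without the gradient. LY294002 alone must preserve gradient-induced persistence. Rescue shows that catalysis is dispensable under PI3K inhibition. Continued failure, with excess signalling demonstrably suppressed, supports a requirement.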